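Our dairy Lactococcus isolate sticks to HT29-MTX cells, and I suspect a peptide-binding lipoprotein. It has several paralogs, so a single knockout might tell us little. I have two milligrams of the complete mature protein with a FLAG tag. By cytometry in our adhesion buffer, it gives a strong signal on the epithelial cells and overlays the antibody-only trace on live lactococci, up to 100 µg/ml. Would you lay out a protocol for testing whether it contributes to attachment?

Most people would start by adding the purified protein and looking for fewer attached bacteria, and for your protein that is the right choice. It misleads when the protein binds the bacterial surface as well as the host, because it then ties extra bacteria to the monolayer and can reverse the result. That situation requires a shortened competitor. Your lactococci show no signal above antibody alone, so you can use the preparation you have.

1. Grow the bacteria as you did for cytometry, wash them, and resuspend them in the same adhesion buffer.
2. Prepare replicate monolayers with your protein at 0.1, 1 and 10 µg/ml. Include an irrelevant FLAG-tagged protein at matching doses, plus wells with buffer only.
3. Add an equal inoculum to each well at the same time as the protein, and incubate for one hour.
4. Wash all wells identically, then determine the number of bound bacteria per host cell.
5. Divide each value by that of the matching irrelevant-protein control to obtain R. Report percent inhibition as 100 × (1 − R).
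6. Check whether binding to the epithelial cells has levelled off by 10 µg/ml. If it has not, extend the doses within the range you have already tested on bacteria.
7. Repeat on separate days with fresh cultures.

A dose-dependent reduction means that the protein occupies sites the lactococci use. Partial inhibition is reasonable, because bacteria commonly have several ways to attach. Your paralogs might recognise those sites too, so deletion and complementation, where feasible, would help tie the effect to this gene.

If the counts stay level, examine dose and redundancy. Make sure the cells really were saturated. If they were, other adhesins probably suffice on HT29-MTX, and a second cell line is the sensible next experiment.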